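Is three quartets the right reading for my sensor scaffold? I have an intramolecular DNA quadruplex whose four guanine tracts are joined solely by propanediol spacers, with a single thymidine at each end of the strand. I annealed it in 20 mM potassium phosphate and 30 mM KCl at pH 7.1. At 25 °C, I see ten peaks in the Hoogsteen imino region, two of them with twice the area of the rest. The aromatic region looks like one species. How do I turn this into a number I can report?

Yes, your data indicate three quartets, and you can count them in the buffer you already have.

A neutral spectrum can undercount when loop cytosines pair and stack on an outer quartet. Exchange between the protonated and neutral pair is thought to broaden that quartet's four iminos until they disappear. With such a strand, you would count across a pH series on the folded sample, including points below 6, because cooling may not bring the signals back.

Your loops are spacers with no bases, and your end residues are thymidines. There are no cytosines to pair, and thymine does not take up a proton in this range. The ordinary procedure therefore applies.

1. Phase the spectrum and correct its baseline. Make sure that the relaxation delay was adequate and that water suppression left the imino region evenly excited.
2. Check that the peaks you integrate belong to one conformer. Your single set of aromatic signals supports this.
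3. Average the areas of the eight resolved single-proton peaks, and call the result a.
4. Integrate all the guanine Hoogsteen iminos to get A. Eight single peaks and two double peaks make A = 12a. Simply counting ten peaks would miss the overlaps.
5. Calculate A/(4a), which here is three.
6. Record a NOESY under the same conditions and follow the cyclic H1–H8 connections around each quartet. If the double peaks leave an assignment ambiguous, a site-specific nitrogen-15 label will identify the guanine.

You can report that integration at pH 7.1 and 25 °C gives twelve Hoogsteen imino protons, consistent with three quartets, and add the NOE assignments when you have them. This scaffold gives you no reason to run an acid titration first.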